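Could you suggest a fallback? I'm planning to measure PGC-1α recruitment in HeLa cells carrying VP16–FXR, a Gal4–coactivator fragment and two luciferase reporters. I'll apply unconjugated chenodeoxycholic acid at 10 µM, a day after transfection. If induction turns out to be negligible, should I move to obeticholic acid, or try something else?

Most people would blame uptake, but this unconjugated acid needs no added transporter.

Look instead at how little of the natural assembly you are supplying. Molecules removed from their neighbours can lose contacts that make them effective. Malaria antibodies, for instance, promote engulfment far less potently with protein-coated beads than with whole parasites, possibly because beads lack the crowded native coat.

Your FXR has only the cell's own RXR to pair with, which is probably insufficient. Real recruitment could read as none, and even obeticholic acid can stay flat with PGC-1α under these conditions.

Try cotransfecting RXR first, since this assay can need it although Gal4 handles DNA binding. Begin around 5 ng of unfused RXRα per well in 96-well format, with an empty-vector comparison. Test both acids against vehicle in each mix, then titrate RXR and keep the smallest amount that gives a clear, consistent response.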